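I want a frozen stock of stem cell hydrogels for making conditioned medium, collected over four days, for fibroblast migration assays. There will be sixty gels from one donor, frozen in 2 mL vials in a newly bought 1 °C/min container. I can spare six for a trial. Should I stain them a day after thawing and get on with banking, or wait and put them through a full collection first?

Your options differ in whether they test the job itself or an early sign that it might get done. Such signs give too many passes, because whatever fails further along is invisible to them. Mouse geneticists see this when a protein redesigned to resist cleavage turns up at normal levels, in its normal place, and the animals nonetheless look as though they had none.

For you, the reassuring sign is a live-staining cell, and the job is four days of secretion. You could bank the whole stock, harvest weak medium, and decide wrongly that this donor's cells do little for migration.

Take the second route. Gels can be about 95% viable after a day and still release severalfold less of a factor, with little growth and rising death. Cooling too quickly is the likely reason, though the evidence is limited. Since containers advertising the same rate can differ about threefold in cooling time, record yours before spending the six gels. Put a probe in a dummy vial, fill the other slots as you will for banking, and look for about half an hour from −10 to −40 °C across four runs. Then assess secretion, cell number and death at 24 and 96 hours, alongside unfrozen gels.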